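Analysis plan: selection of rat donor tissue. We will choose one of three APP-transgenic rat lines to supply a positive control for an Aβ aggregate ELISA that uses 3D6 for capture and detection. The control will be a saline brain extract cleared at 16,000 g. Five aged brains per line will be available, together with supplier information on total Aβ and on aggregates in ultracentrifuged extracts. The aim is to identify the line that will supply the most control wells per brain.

Neither supplier measure describes the 16,000 g fraction we will use. In 18-month-old mice, this distinction reverses the choice: tg-UppSwe has much less total Aβ than tg-ArcSwe or tg-Swe, yet leads in 3D6-3D6 signal at 16,000 g and comes last at 100,000 g. Whether rats behave similarly is unsettled, so we will compare the lines directly.

Each cerebrum will be bead-homogenised at 1:5 in Tris-buffered saline and spun for one hour at 16,000 g and 4 °C. We will mix and divide the supernatant, spinning half at 100,000 g while half stays cold in a matching tube. Both will be assayed in dilution series against a wild-type rat blank.

The loss on respinning will estimate how much signal sediments, without identifying its source. A large loss will rule out describing the control as small oligomers, and the spin will appear on its label.

We will select the line with the highest signal at 16,000 g, counting differences within between-rat scatter as ties and settling those by availability.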